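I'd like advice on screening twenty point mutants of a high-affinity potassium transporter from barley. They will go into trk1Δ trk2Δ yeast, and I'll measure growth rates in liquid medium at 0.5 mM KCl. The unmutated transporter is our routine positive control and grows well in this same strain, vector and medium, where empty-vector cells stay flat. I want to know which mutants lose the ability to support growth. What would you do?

Use 0.5 mM KCl as planned. A low-potassium selection misleads when the unmutated protein cannot itself support growth there. Full-length hERG is such a case, rescuing at 5 and 10 mM but not below 2 mM. That observation is limited to one strain and differs between labs, so people using hERG need to titrate it in their own system.

Your unmutated transporter already grows under the exact conditions of the screen, and your empty vector does not. That is the separation a titration would be looking for. Raising the potassium could let background growth narrow it.

Pregrow all the transformants in potassium-rich medium and wash them thoroughly to prevent carry-over. Start replicate cultures at equal density, with the unmutated transporter and empty vector in every run. Grow a parallel set at 100 mM KCl to identify constructs that make the cells generally unwell.

Compare each mutant's rate at 0.5 mM with the two controls, and report those that are healthy in high potassium but fail in low potassium as having lost rescue.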